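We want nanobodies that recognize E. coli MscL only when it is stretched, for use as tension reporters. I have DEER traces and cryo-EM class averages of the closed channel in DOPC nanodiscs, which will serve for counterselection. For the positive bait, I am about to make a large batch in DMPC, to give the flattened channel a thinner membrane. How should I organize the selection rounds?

Establish the bait first, because MscL stays closed in DMPC discs too, and counterselection would remove your binders. Bulk bilayer thickness can mislead in nanodiscs. Try long, saturated DSPC, which favors flattened, expanded MscL. Assemble at room temperature and remove detergent at 4 °C, far below its 55 °C melting point. Begin selection only when DEER distributions reproducibly depart further from the simulated closed state than your DOPC sample does. The mechanism is unproven and the expansion is partial, so test separately whether your binders recognize stretched channels in membranes.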